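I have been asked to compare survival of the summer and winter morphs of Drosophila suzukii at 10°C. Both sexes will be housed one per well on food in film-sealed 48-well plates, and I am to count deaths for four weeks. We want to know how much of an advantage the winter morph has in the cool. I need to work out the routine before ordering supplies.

The easy routine would be a weekly plate change, but I could end up reading a difference in tolerance of housing as a difference in cold hardiness. In D. melanogaster at 25°C, Oregon-R and Canton-S males in sealed 96-well plates survive four weeks better when moved every 2–3 days than when moved weekly. Larger wells do not help them, so my 48-well format is no reassurance. I don't know whether any of this applies to suzukii at 10°C, and I will have to find out.

I need each morph and sex on both schedules for four weeks, with two or more plates per schedule, using my actual food, film and chamber. I will count deaths on identical days and do transfers in the cold, so that extra handling does not mean extra warming.

If every group survives similarly well either way, weekly changes will do for a four-week assay. If even one does worse weekly, it sets the pace for all. Until I have that answer, I am ordering enough plates to change them every 2–3 days.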